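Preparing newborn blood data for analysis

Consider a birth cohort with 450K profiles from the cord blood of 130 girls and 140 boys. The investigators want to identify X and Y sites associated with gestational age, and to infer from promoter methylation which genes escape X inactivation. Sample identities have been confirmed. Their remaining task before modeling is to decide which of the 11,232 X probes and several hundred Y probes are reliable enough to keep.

The most important check is whether the polymorphic-probe list includes X at all. Coverage varies between lists, and an array-wide rate can suggest more than a thousand X exclusions where none will occur. The Chen 2013 polymorphic list has no sex-chromosome entries. Since its cross-reactive companion has both X and Y entries, applying the two together hides the gap.

1. Match each list separately against the manifest and count distinct probes on each chromosome. Read zero on X as absent coverage. A Y count below ten is normal and may be correct.

2. Use a recent list with verified X coverage, preferably one considering the extension site and the probe's final five bases. At minor allele frequencies over 1%, allow for roughly 150–180 X losses, or 1–2%. Definitions vary, and the number truly affected is uncertain. If the infants come from underrepresented populations, also examine fluorescence intensities for genetic artifacts.

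3. Check and apply the cross-reactive list in its own right. It should flag about 800–1,300 probes on X and 115–175 on Y.

4. Judge Y detection p-values and variability only in infants with a Y chromosome. The others contribute background, and including them can discard most Y probes. X detection and bead counts require no split.

5. For the inactivation analysis, consider removing probes in repetitive elements and in cancer-testis gene promoters. Such promoters are usually methylated whatever their inactivation status. Confirm that hits in any remaining repeats or the X-transposed region align specifically.

6. Keep a table of losses by chromosome and step, and follow up any surprising zero or almost complete loss. Publish each list's reference version, frequency cutoff and removals. If the polymorphism list lacked X entries, state that X remains unfiltered for polymorphisms.

These expectations apply to the 450K and need recounting for EPIC or newer annotations. Autosomal filtering proceeds as usual.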